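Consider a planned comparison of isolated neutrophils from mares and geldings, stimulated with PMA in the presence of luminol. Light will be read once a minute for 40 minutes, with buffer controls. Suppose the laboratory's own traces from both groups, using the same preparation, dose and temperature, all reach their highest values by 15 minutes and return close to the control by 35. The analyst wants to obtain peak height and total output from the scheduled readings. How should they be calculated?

Both quantities follow from the way the light is produced and sampled.

1. Stimulated cells release oxidants, and luminol reports them as light. Let S(t) be the stimulated reading at time t and B(t) the buffer reading. The response is R(t) = S(t) − B(t).

2. The response rises to a maximum P at time tₚ and then fades. Its total output A is the area under the whole curve.

3. A recording ends at some time T. Its highest value estimates P only if T is later than tₚ. If the curve is still rising at T, the highest value is simply R(T), which is less than P.

4. The recorded area equals A minus the area lying after T. It approaches A when little signal remains at the end.

5. Trouble therefore arises when the recording ends before the response has run its course. This happens when a short protocol from pigs or deer is applied to horse whole blood with about 0.9 µM PMA, which peaks at around 50–60 minutes. The reason for that delay is unsettled, and its timing cannot be assumed for isolated cells.

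6. Here the timing is available directly. The laboratory's curves cover the same species, the same protocol and both groups. With tₚ no later than 15 minutes and T equal to 40, the condition in step 3 is met. Because R is near zero by 35 minutes, the area omitted in step 4 is negligible.

7. The ordinary calculations thus apply. Take P as the largest value of R. For each pair of neighboring readings, calculate (R₁ + R₂)/2 × Δt, with Δt equal to 1 minute, and add these areas to obtain A.

A longer recording would add almost nothing to either result. Keep the 40-minute schedule and compare mares with geldings using these values.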